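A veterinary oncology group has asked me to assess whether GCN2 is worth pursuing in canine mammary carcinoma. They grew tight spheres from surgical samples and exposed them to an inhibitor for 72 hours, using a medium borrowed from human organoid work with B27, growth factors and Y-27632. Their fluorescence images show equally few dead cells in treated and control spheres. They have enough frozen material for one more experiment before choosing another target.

The borrowed recipe concerns me. In human colon spheres, Y-27632 can erase the core death that follows GCN2 inhibition. Even there, evidence is slim and labs' results differ, so in dog mammary tissue I must test for interference before believing it.

I would spend the remaining cells on four arms per dog: inhibitor and vehicle, each with the supplement retained or washed away after about three days of sphere formation. I'd verify that removal alone spares viability, size and compaction. Added starvation is unnecessary for this comparison because tight spheres limit their own nutrient supply.

Three days later, I'd repeat the staining and quantify dead-cell fluorescence in interiors and edges as integrated density − (object area × mean background). If drug exceeds its own vehicle only after removal, the original assay was masked. I'd confirm apoptosis with a dog-reactive cleaved caspase-3 antibody.

Functional TP53 seems necessary in colon cells, so sequencing and a responsive wild-type control belong in the plan. Suppression of starvation-induced ATF4 will check drug activity. Glutamine withdrawal remains exploratory, since inhibition might then either kill or protect.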